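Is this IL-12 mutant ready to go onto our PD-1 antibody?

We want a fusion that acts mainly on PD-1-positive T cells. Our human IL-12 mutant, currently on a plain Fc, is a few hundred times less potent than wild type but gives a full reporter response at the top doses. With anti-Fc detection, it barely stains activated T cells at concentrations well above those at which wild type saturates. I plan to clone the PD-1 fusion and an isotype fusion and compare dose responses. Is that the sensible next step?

Yes, go ahead and clone them. Picking a mutant for its low potency causes trouble when the protein signals poorly yet still attaches to cells through an intact receptor contact. Such a protein is already tethered, so an antibody has little to add. Your staining rules that out. Activated T cells carry both IL-12 receptor chains, and your mutant hardly binds them. The full response at high doses also shows that it can still signal once enough reaches the receptor. Poor capture is the defect that an antibody can make up for.

Keep the two fusions identical in format, and titrate them on reporters with and without PD-1. Make the dilution series wide enough to cover the potencies of both wild type and the untargeted mutant. Divide the isotype fusion's EC50 by the PD-1 fusion's EC50 to get the fold rescue, which need not equal the fold attenuation. The advantage should vanish without PD-1 and shrink as you add free blocking antibody. If it does, move on to primary cells.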